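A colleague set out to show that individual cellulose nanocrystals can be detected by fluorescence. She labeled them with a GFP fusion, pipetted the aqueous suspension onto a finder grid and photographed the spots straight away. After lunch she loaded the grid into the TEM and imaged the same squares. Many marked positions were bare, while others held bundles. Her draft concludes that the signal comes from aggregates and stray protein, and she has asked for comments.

These images cannot support that conclusion, because the grid dried between them. Evaporating water can sweep separate crystals into bundles and leave their original positions empty. Alignment beads would not undo such independent movements, and drying before the first image would sacrifice much of the GFP signal.

The essential change is to deposit the sample in 1% gelatin, which holds the crystals apart and in position, preserves fluorescence and leaves them visible in TEM.

For the repeat, she should prepare crystals at 0.002 mg/mL, labeling fresh material with 0.05 mg/mL GFP-fused carbohydrate-binding module for 30 minutes at room temperature. She should combine equal masses of this suspension and 2% gelatin, roughly 50 µL each, keep the mixture at 45 °C for 15 minutes and let it return to room temperature. A 5 µL drop then settles on a Formvar/carbon finder grid for 2 minutes before blotting.

Widefield imaging should follow promptly, ahead of any electron damage. With a GFP or FITC filter, she can map landmarks at 10× and record spots with a 40×/0.95 air objective, avoiding the background from the bars. Once dry, the grid goes directly into the TEM. Washing or staining would give the crystals another chance to move.

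She should accept a match only where the surrounding pattern agrees, and count crystals by TEM, since light cannot separate objects closer than about 200 nm. Overlapping spots call for dilution, and poor TEM contrast calls for more thorough blotting. She also needs a gelatin-only blank and a negatively stained, gelatin-free grid for comparing dimensions. Reported sizes should come from the latter, because crystals may measure longer in gelatin.

The approach has had little validation, and its signal loss and alignment error are unquantified. Successful matches would show that single crystals can be seen, without establishing the proportion detected or sensitivity in tissue.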